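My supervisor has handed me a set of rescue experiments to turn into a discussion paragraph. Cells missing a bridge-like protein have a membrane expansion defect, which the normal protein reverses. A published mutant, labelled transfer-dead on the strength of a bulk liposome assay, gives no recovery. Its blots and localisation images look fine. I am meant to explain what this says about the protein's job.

I cannot single out transfer yet. A protein that binds one membrane but misses the other could produce every one of these results, including the low bulk signal. The hint of this in ATG2A mutants is thin, so ours needs testing directly. I will request a titration of both purified proteins, scoring liposome capture by immobilised membranes against a protein-free blank. Equal tethering below saturation, with transfer lost under the same conditions, would support a transfer requirement. Meanwhile, my paragraph will say that impaired tethering remains an alternative explanation.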